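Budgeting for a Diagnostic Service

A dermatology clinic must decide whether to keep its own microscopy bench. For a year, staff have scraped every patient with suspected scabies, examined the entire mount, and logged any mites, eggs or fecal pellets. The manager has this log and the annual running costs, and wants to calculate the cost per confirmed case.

Check the denominator first. Blades sever mites and hatching breaks eggs, so up to roughly a third of positive scrapings may lack intact specimens. Ignoring the pieces inflates the cost per case. Ask whether staff counted them. If not, reread retained slides with two added categories: mite fragments (detached mouthparts, body pieces or legs) and eggshell fragments (split shells, halves, slivers or scraps). Divide costs by the number of patients with any accepted finding. If rereading is impossible, present the original cost per case as an upper bound, since the one-third estimate is too uncertain to adjust by.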